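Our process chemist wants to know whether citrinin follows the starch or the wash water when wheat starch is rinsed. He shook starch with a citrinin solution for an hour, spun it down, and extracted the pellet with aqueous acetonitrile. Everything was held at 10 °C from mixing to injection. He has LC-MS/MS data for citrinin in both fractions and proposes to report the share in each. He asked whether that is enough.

Measuring only the parent toxin becomes incomplete when citrinin has been heated with starch, as in baking. Some can then attach covalently and escape solvent extraction. Finding it takes real starch, α-amylase digestion and a search for conjugates that have lost water and CO₂, such as m/z 369.154.

These samples spent an hour at 10 °C and were never heated. There is no reason to expect that thermal reaction, and citrinin in the pellet should be adsorbed or dissolved in trapped water. His ordinary extraction suits the question, and he should complete it as follows.

1. Run the mixtures in triplicate at the pH of the plant's wash water. Include starch without toxin to reveal interferences, and toxin without starch to reveal losses to the tubes.
2. Centrifuge, record the supernatant volume, and weigh each wet pellet. Subtract the dry starch mass to estimate how much liquid it retains.
3. Extract the pellet with the laboratory's validated solvent, repeat the extraction, and record the combined volume.
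4. Quantify citrinin in both fractions using matrix-matched standards or an isotopically labeled internal standard. Check extraction recovery with a spiked blank pellet.
5. Multiply each concentration by its volume and any dilution factor, then divide by the amount originally added to obtain the share in that fraction.
6. Confirm that the shares add up to the whole, within the assay's normal recovery range. If they fall short, examine tube losses and extraction efficiency first.
7. To distinguish adsorption from carryover, multiply the retained liquid volume by the supernatant concentration and subtract that amount from the pellet total.

He can then report the distribution as planned, stating the temperature, pH and ratio of starch to water. No enzyme treatment or conjugate search is needed.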